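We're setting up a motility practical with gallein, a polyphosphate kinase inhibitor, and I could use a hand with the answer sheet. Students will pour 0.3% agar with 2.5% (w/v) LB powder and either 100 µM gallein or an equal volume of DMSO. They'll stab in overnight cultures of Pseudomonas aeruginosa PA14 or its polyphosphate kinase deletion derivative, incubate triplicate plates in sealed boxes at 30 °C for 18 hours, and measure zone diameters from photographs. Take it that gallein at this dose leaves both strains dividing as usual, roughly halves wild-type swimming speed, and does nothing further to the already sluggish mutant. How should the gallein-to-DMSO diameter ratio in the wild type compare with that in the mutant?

The diameter comes from cells leaving the stab, swimming through the agar pores, dividing and following the nutrient gradients they create. Since growth also drives the front, it is worth asking whether it could hide a change in swimming. In a simple model, front speed scales with the square root of growth rate times effective diffusivity, and diffusivity scales roughly with swimming speed squared. With division unchanged, halving swimming speed therefore roughly halves the expansion rate. Chemotaxis and collisions with the agar alter the exact factor, but should not erase the effect. Your 2.5% LB powder is ordinary full-strength LB, so the medium is conventional.

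Next, the front has to be converted into a diameter. The initial stab contributes a few millimetres regardless of motility, which nudges ratios towards one, while reaching the plate wall would cap the control zone. At 30 °C for 18 hours, I would roughly expect wild-type zones a few centimetres across, so neither should conceal the difference on a standard dish. The mutant's smaller zones will give a noisier ratio, but its lower baseline cancels when it is compared with its own DMSO control.

Finally, the photograph records only cells dense enough to see. Gallein tints the agar and could obscure a faint margin, but it would have to hide a large part of the radius to change this comparison. That is unlikely with normally growing cells photographed under oblique light against a dark background.

For the answer sheet, the gallein-to-DMSO ratio should be clearly lower in the wild type, roughly 0.5 to 0.7, and close to 1 in the mutant. The mutant makes small zones on both plates. Give credit for that pattern without requiring exactly one half, and for explaining that it is consistent with gallein reducing motility through polyphosphate kinase.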